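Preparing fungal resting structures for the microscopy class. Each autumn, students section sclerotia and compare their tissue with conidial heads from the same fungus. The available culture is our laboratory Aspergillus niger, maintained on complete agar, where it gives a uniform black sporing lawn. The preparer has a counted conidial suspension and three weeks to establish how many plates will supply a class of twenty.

1. Pour malt extract agar containing 1% (v/v) Triton X-100. Per litre, use 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL detergent. Ordinary plates yield essentially no sclerotia, and induction fails on complete or minimal agar.
2. Pour a few plates without Triton, which provide conidial heads and an uninduced comparison.
3. Spread 100 µL of 250 conidia/mL per 9 cm plate. About 25–100 spores gives individual colonies, and the low end makes counting easier.
4. Incubate at 30°C with unchanging lighting conditions. Darkness is reasonable, although it has not been shown to be necessary.
5. Search colony margins under a stereomicroscope on day 6, when sclerotia should be present. Recheck on day 14 in case they are late.
6. Count sclerotia per well-separated colony in a pilot batch, then scale up with spares. Yields vary, and the available evidence is only qualitative.
7. Label the specimens as Triton-induced sclerotia. Do not promise students asci or ascospores, because forming sclerotia does not demonstrate fertility.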